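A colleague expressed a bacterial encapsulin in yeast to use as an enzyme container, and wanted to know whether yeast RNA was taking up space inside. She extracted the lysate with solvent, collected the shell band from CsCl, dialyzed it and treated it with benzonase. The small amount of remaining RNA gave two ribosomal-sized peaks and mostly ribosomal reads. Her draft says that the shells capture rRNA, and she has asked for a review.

The draft needs a measurement of what yeast without encapsulin leaves at that position in the gradient. Cellular complexes can withstand solvent, band beside shells and plausibly shield RNA from benzonase. Where shells contain little RNA, this material can supply most of the reads. Published densities cannot rule it out. Evidence for the effect is narrow and the carrier is unidentified, so she should measure it in yeast as follows.

1. Grow empty-vector and expressing yeast, preferably as three independent pairs, and process equal cell numbers together.
2. Stand the tubes side by side and draw the control at the height of each shell band, whether or not anything shows. This is the essential sample, and a buffer blank or whole-cell RNA cannot replace it.
3. Give every fraction the same dialysis, digestion, extraction and sequencing. Note the yields, since a rescaled trace can make very little RNA look impressive.
4. Test shell against control counts in edgeR. Enrichment is roughly shell counts per million (CPM) divided by control CPM. Begin with CPM above 1 in two or more samples, Benjamini–Hochberg adjusted p below 0.01, enrichment of at least eightfold, and mean shell log2 CPM above 0.5. Be stricter if controls compared with each other give hits.
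5. Assay rRNA and candidates by RT-qPCR from equal fraction volumes, because similar proportions can hide different amounts.
6. Sequence total RNA from both strains to see whether abundance or induction explains the candidates.
7. Look for cellular complexes in both fractions by electron microscopy, and classify at least 100 shells per preparation as full, empty or indeterminate. Reband the shells. A steep drop in RNA per unit of shell protein suggests carryover.
8. Open the shells and repeat the digestion, treating the control likewise because disruption can also expose RNA in cellular complexes.

If rRNA does not exceed the control, she should describe it as indistinguishable from background, which leaves nonselective capture possible.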